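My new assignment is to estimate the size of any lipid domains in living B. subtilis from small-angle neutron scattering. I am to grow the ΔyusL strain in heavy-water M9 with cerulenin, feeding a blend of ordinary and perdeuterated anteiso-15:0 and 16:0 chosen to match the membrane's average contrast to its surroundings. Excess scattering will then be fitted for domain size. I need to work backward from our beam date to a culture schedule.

I should reserve five to eight 1:20 passages after heavy-water adaptation and let measurements set the harvest. That is the reported span for these cells to shed native chains and settle into using supplied ones. Two passages are tempting, since they predict only one original chain in 400, but that figure verifies neither composition nor adaptation. If the membrane misses its contrast match, I could end up fitting a domain size to scattering from the mismatch.

I will therefore derive a native-chain tolerance from the contrast calculation, then run GC/MS on the inoculum and every passage. I will also note how long each takes to reach an OD600 of 0.8–1.0. A companion flask gets cerulenin without fatty acids. Should it grow, I will titrate fresh inhibitor and repeat the series.

I cannot put my feed ratios into the model either, because equal amounts in the medium do not become equal shares in the membrane. I will harvest when unsupplied chains are within tolerance and successive regrowth times agree, and base the fit on that sample's measured labeling.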